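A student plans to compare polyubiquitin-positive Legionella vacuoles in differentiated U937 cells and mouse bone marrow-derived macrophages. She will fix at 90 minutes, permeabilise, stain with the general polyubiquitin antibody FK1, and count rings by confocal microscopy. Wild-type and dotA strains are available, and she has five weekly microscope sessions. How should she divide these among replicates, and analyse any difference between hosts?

Model answer: The measurement relies on local contrast, yet it is being compared across cells whose backgrounds may differ. A signal surrounded by more of the same signal is easily missed. That error is systematic, so replication only makes a wrong estimate more precise.

Here the vacuole rim must outshine cytosolic polyubiquitin, which FK1 also binds. Marrow macrophages have dim cytosol. Should her U937 cells be bright, she could obtain a statistically convincing deficit that reflects visibility alone. Both hosts usually give about 55–80% positive wild-type vacuoles when intact, but laboratories disagree on masking in U937, so she must test her own.

The first session should therefore compare wild type with dotA in intact cells of each host, using identical, unsaturated settings. If they are clearly distinguishable, the other four can be independent replicates, each with at least 100 vacuoles per condition and a dotA-based threshold.

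If bright cytosol obscures wild type, she should record that recruitment could not be reliably assessed in intact cells. The second session then goes to vacuoles isolated from postnuclear supernatants of both hosts before staining, checking that the mouse score holds and dotA stays negative. The last three replicate that preparation, and a gap that closes after isolation is read as probable masking.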